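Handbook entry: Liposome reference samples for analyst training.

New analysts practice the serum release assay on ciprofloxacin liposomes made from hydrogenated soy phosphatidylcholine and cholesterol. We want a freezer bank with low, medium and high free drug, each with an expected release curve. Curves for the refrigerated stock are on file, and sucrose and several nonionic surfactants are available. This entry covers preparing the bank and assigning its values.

1. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, about 4:1 sugar to lipid by weight. With half that sugar, thawed samples can cloud.
2. Add 0.05%, 0.1% or 0.2% polysorbate 20, aiming for roughly a tenth, a sixth or a third free drug. Brij 30 also tolerates freezing. Do not substitute polysorbate 80, which agglomerates the lipid even with sucrose.
3. Equilibrate for thirty minutes and freeze 1 mL aliquots in liquid nitrogen. Keep unfrozen and surfactant-free frozen controls to distinguish the effects of cold and surfactant.
4. Thaw test vials at room temperature and vortex. Inspect immediately and after thirty minutes, rejecting deposits or increasing haze. Assay promptly, since leaked drug can crystallize within a day.
5. Assign values from thawed vials, because most leakage happens during freeze-thaw and the targets above rest on limited evidence.
6. Record initial percent free drug, R0, separately from thirty-minute release, 100 × (R30 − R0)/(100 − R0). Do not reuse the filed curves. Surfactant mostly raises R0, while the trapped drug crystallizes and releases about half as fast as in refrigerated stock.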